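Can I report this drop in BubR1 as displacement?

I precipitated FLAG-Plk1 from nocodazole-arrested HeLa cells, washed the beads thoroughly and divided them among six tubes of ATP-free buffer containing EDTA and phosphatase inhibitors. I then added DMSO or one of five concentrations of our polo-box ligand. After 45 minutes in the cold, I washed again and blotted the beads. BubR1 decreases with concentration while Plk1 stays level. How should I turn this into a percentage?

Use BubR1 as your readout, with the ordinary normalization. Subtract background, divide BubR1 by Plk1 in each lane, and calculate percent displacement as 100 × (1 − treated ratio / DMSO ratio). Plot this against concentration and repeat with independent preparations.

BubR1 can be misleading when living cells receive the compound. Its docking site is phosphorylated by Cdk1, whose activity Plk1 helps sustain, so inhibiting Plk1 can probably remove the site as well as block binding to it. That situation calls for measuring phosphorylated PBIP1 and including a compound-resistant bait. Labs differ on that indirect loss, so test for it if you move to dosing cultures.

Your ligand, however, first met the complexes on washed beads. Priming had already happened, equally for all six tubes. Without ATP, the kinases have no ongoing phosphorylation for the ligand to interrupt, and your buffer protects the existing phosphates. The DMSO tube accounts for spontaneous dissociation during the incubation.

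You can therefore describe the curve as displacement of BubR1 from isolated Plk1 complexes.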